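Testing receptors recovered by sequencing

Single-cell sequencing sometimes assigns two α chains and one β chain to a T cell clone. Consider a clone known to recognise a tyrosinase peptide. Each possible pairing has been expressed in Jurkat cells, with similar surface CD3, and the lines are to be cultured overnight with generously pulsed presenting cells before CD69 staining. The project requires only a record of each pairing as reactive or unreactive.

Long incubations cause trouble when CD69 is used to compare the sensitivity of receptors. The marker saturates, allowing a poor responder to overtake much of a good responder's lead, and such comparisons are better read at around 4 hours. Here, however, each pairing is being scored only for whether it responds. A weak receptor that turns positive late has still been classified correctly, so the overnight culture should go ahead as planned.

Plate 100,000 Jurkat cells and 50,000 pulsed presenting cells per well, using three wells per condition. Add vehicle-treated presenting cells to a second set, and run receptor-negative Jurkat cells alongside. Plate-bound anti-CD3 will confirm that each line is capable of activation. After about 20 hours, stain the cultures and exclude dead cells and presenting cells from the analysis.

Score a pairing as reactive if peptide consistently raises CD69 above both negative controls. Score it as unreactive under these conditions if it responds to anti-CD3 but not to peptide. These calls answer the project's question without an additional early harvest.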